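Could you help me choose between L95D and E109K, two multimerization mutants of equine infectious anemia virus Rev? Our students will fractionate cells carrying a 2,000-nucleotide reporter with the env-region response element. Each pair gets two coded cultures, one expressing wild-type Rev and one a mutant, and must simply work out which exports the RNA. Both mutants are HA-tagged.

A mutant known by one defect always makes me pause, because the damaged part may serve several functions. If you then blame the whole loss on the advertised defect, you exaggerate its importance. L95D is such a case. It disrupts nuclear localization along with self-association, and so fails even on short RNAs, which tend to tolerate poor multimerization. To ask whether multimerization is required, you would need E109K, or L95D with a C-terminal SV40 nuclear localization signal.

But the error arises only when someone explains why export stopped, and your students are asked just whether it did. The second defect cannot change their answer.

Take unmodified L95D, which should give a clear negative without any localization checks. E109K is close to wild type on a reporter like yours, so the two cultures would be hard to tell apart.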